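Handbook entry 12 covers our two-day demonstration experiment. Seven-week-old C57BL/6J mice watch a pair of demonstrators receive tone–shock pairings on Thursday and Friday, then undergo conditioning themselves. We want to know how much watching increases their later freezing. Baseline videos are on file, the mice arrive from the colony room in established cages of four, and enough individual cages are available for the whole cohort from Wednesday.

1. Move each foursome into one clean cage on Wednesday. Although isolation can raise social interest, starting it even 24 hours before observation weakens observers' later fear acquisition.
2. Reunite the same cagemates after Thursday's session, because it is unknown whether isolation before or between sessions matters more.
3. Separate mice only for procedures, including about 15 minutes before Friday's conditioning, to keep time alone short.
4. House controls identically, so housing cannot explain a difference.

The evidence is limited. To verify it, cross housing with observation and test the interaction.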